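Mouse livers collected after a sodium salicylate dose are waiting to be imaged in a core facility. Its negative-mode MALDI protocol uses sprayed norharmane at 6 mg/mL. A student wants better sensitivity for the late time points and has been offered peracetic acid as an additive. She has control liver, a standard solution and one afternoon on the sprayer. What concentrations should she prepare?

Each pixel reports salicylate released from a crystalline film, so begin with what the additive does to that film. With 10 mg/mL matrix, about 5 mM gives tiny, regular crystals and roughly twice the signal. One fifth of that amount achieves little, and twice that amount leaves a patchy film that underperforms ordinary matrix.

If the additive-to-matrix ratio governs this behavior, the target in mM is 0.5 × matrix in mg/mL, or 3 mM here. If absolute concentration governs it, the target remains 5 mM. The scaling is untested, so she must cover both closely. Large multiplicative jumps could pass over either target and make the additive seem worthless.

She should prepare 0, 2, 3, 4, 5 and 7 mM. Each goes onto three control sections bearing equal dried spots of 1 mM salicylate. Enhancement is the spot mean at m/z 137.02 divided by the corresponding mean without additive. After viewing the films on liver under a polarizing microscope, she should pick a fine, continuous one whose enhancement clears the variation between sections. Ties go to the weaker solution.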